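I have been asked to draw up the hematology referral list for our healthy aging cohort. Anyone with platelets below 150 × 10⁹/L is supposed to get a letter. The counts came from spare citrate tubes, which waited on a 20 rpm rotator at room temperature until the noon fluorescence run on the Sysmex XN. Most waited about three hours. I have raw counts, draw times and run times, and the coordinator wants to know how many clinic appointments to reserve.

Before I count appointments, I need to know who was low when the blood was drawn. Gentle rotation makes platelets clump in citrate, and fluorescence counting does not recover them. My instinct is to allow 10–20%, but that suits a tube left standing. Three hours of rotation roughly doubles the loss, to about 30%, so I could refer many people with normal counts.

First, I will confirm each tube's additive, delay, agitation and counting mode.

Second, I will multiply the raw counts by 1.1, which deals only with dilution.

Third, I will divide by one minus the expected fractional loss. For rotated citrate, I should allow about a tenth at 15 minutes, a sixth at one hour, a quarter at two hours and 30% at three. A raw 110 at three hours becomes 121, and 121 / 0.70 is about 173. Dilution-corrected results from roughly 105 upward could therefore have started in the normal range. Even fresh citrate can read about a tenth below EDTA, so circulating counts may be higher still.

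Fourth, I will give the coordinator the measured values alongside estimates marked as approximate. Individuals vary widely, so the number still below 150 is only a provisional booking figure.

Fifth, everyone flagged needs a promptly counted fresh sample before a referral goes out, starting with the lowest. A negative smear cannot replace this, because a rule requiring five platelets per clump misses smaller aggregates.

I will request EDTA, whose counts barely move with rotation. Anyone who clumps in EDTA needs citrate counted immediately, or magnesium sulfate kept upright and still if there will be a wait. Magnesium sulfate also loses about a third over three hours on the rotator. These allowances are not established for people with EDTA-dependent clumping, so I will rely on their fresh counts.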